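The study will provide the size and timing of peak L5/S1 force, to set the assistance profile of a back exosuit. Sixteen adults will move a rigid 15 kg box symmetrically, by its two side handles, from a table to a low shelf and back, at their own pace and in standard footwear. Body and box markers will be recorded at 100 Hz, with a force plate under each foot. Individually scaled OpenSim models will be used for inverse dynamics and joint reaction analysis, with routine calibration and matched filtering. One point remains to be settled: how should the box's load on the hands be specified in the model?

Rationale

The hand load reaches the L5/S1 estimate almost directly. In a model rooted at the pelvis, the lumbar moment follows from the segments and loads above the joint, so a wrong hand force is absorbed by the pelvis residuals and is not corrected by the foot plates. The specification therefore has to hold at the moments when the peak is likely.

Box inertia matters at a self-selected pace, but it is recoverable. The box is rigid, and markers at 100 Hz give its acceleration adequately after filtering. Equal sharing between the hands is also reasonable for a symmetric task, since modest imbalance has little effect on the sagittal moment. Inward squeezing of the handles is invisible to the markers, but the two forces oppose each other and mainly load the arms and shoulders.

Contact with the table and shelf is harder to dismiss. Box motion reveals the total force on the box, which equals the hand force only while it is airborne. Before lift-off, the hands can go from carrying nothing to carrying about 147 N with no marker movement, and the reverse happens after set-down. At a horizontal reach of half a metre, that represents roughly 74 N·m, or well over a kilonewton of compression. At the low shelf, this transfer coincides with deep trunk flexion, close to the expected peak. Attaching the mass to the hands, or switching on a force at first movement, would replace the ramp with a step and could displace the peak and distort the rise that the exosuit must match. Experimental findings are mixed on whether such simplifications alter the peak's timing or size.

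The load will therefore be applied as two external forces at the handles, calculated from box weight and acceleration minus the measured support reaction. The one addition is synchronized force measurement under the table and shelf surfaces, because inferring the transfer from the foot plates would inherit errors in whole-body acceleration. Confidence is high that this matters for timing, and moderate that it changes peak size appreciably.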